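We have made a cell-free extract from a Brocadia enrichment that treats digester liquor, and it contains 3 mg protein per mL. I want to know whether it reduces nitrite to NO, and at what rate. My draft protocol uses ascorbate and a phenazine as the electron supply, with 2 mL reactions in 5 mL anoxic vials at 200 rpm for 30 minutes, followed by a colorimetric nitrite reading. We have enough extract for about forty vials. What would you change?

Give the reaction much more headspace, and make standing vials your default. Extra gas space helps, probably by drawing off inhibitory NO. Shaking sounds as though it should help further, yet it has lowered activity in Kuenenia extracts, and diffusion should clear a shallow layer within minutes anyway.

Under anoxic conditions, combine 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20–40 µg protein per mL. Start with 0.5 mM nitrite and seal 0.3 mL portions in 20 mL vials. Hold them at 30 °C in darkness and sample across two to four hours. Half an hour might remove only about 5% of the nitrite, which is hard to measure.

The shaking effect rests on limited evidence and may not extend to Brocadia. Run three standing and three shaken time courses, each condition with its own enzyme-free blanks. Adopt shaking only if its corrected rate is clearly higher.

Divide the linear, blank-corrected consumption rate in µM/s by protein in mg/mL to obtain nkat/mg. Then confirm the products with ¹⁵N-nitrite under helium by GC-MS.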